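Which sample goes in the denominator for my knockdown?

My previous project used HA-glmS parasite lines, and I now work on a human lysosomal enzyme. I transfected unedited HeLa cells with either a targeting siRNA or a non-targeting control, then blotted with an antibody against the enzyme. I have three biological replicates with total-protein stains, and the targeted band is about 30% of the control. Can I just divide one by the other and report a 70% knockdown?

Yes, you can. An extra parental comparison is needed when building the knockdown involves editing the gene, as with HA-glmS. The insertion may move expression before any treatment, so the uninduced line might not represent normal levels. Your cells are unedited, so that cause is absent.

Normalise each band to total protein, staying within the linear range of detection. For each replicate, calculate 100 × (1 − targeting / non-targeting). Report the mean and its uncertainty as knockdown relative to the non-targeting control, which here is about 70%.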